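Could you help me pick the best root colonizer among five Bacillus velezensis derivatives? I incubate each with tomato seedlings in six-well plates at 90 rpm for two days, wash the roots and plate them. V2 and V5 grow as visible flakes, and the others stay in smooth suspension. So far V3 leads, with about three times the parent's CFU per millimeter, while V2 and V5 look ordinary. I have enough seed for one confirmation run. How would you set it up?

Your numbers come from whichever cells are still on the root after washing. Flaky strains can build biofilms thicker than the root itself, and most of that can end up in the discarded wash. V2 and V5 may therefore be underrated, and washing until the flakes vanish would penalize them further.

1. For each strain, including the parent, colonize two sets of at least six seedlings, plus spares, for 48 hours.
2. Give every root two slow dips in fresh medium, leaving attached clumps alone. Photograph the spares before and after.
3. Harvest one set. Move each remaining seedling into fresh medium beside a marked sterile seedling, with no other inoculum. After 48 hours at 90 rpm, dip and harvest the new root.
4. Vortex each harvested root with glass sand in 1 mL of saline for five minutes, confirm dispersal microscopically, and plate dilutions.

Rank mean log CFU/mm for each assay. If the rankings conflict and the photographs show large losses, favor the strain that best colonizes the new root. Then test it in pots, since neither assay is known to predict soil performance.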